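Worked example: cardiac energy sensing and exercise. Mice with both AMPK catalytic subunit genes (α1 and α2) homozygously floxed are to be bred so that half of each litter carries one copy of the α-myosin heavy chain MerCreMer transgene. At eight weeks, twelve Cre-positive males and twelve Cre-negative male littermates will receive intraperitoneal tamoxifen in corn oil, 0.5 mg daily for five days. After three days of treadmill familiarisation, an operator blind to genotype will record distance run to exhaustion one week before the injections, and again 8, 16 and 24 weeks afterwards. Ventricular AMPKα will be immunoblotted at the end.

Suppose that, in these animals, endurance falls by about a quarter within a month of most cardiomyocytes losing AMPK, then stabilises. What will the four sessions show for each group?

Tamoxifen-activated MerCreMer can itself impair the heart, an effect that Cre-negative littermates do not control for. However, 0.5 mg daily is a low dose, roughly 20 mg/kg, and any dysfunction at this level is generally mild and resolves within a few weeks. Lasting damage is mainly a concern at higher doses, so runs from week 8 onwards should reflect AMPK loss.

Before injection, both groups will run similar distances. Deletion and protein turnover take roughly two weeks, so the decline will be complete by week 8. Cre-positive mice will then run about 75% as far as controls at 8, 16 and 24 weeks, while controls stay near baseline, perhaps slipping slightly with age.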